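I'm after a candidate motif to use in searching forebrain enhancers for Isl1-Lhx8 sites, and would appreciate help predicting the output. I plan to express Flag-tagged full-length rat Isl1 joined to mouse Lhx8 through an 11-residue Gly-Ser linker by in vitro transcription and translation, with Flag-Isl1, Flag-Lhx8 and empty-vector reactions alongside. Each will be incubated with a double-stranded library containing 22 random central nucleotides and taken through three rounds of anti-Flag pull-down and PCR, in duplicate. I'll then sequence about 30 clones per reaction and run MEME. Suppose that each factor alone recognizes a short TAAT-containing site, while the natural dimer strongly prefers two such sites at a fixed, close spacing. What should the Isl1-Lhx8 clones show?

I'll first ask what the linker does besides joining the proteins. Eleven residues span at most roughly 4 nm, which could force an unnatural spacing if they joined the homeodomains directly. Here they join full-length proteins with long flexible regions, so I expect ample slack for the preferred arrangement.

Next I wonder about the lysate, Flag antibody and beads, which could retain DNA themselves. They would have to outcompete specific binding, and the empty-vector reaction would reveal that. The small tag is unlikely to alter recognition, and ordinary buffers should preserve the zinc-binding LIM domains provided I avoid strong chelation.

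Finally, the fixed primer flanks could supply a half-site, and PCR could inflate individual clones. I would check the flanks for TAAT and collapse duplicates, but 22 random bases leave room for both sites, and a strong paired preference should emerge over three rounds.

I therefore expect the Isl1-Lhx8 clones to be enriched for a longer composite motif containing two TAAT-type cores, read as ATTA if inverted, at a consistent close spacing and orientation. Some single-site clones will probably remain. The individual factors should give short motifs at most, and empty vector no reproducible motif. I would run MEME on both strands and use the composite shared by the duplicates as the enhancer search candidate.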